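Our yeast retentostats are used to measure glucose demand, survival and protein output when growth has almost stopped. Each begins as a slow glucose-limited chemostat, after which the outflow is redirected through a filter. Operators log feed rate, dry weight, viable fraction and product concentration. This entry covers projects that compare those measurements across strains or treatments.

Retentostat data can depend on how long the preceding chemostat lasted, even after steady state and with few added generations. For recombinant Komagataella phaffii at 0.025 h⁻¹, overrunning day 12 by about a week may nearly double maintenance and reduce viability and yield.

1. Set minimum and maximum durations, because the five-volume-change rule covers only medium washout. Under similar conditions, confirm steady state and switch when dilution rate times hours reaches about seven.

2. Book the switch first and count back to inoculation, so that delays never lengthen the chemostat.

3. Match durations and analyze exceptions separately, because history can resemble a treatment effect.

4. Fit maintenance per run as glucose uptake per viable biomass minus growth and production costs. Account for death, since dead cells are retained.

5. Compare biomass with predictions from the strain's slow chemostats. Check duration, leakage and feed if it is low, because each can cause a shortfall.

6. Establish your own window with replicates at two or more durations, since the evidence is narrow and other yeasts may differ.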